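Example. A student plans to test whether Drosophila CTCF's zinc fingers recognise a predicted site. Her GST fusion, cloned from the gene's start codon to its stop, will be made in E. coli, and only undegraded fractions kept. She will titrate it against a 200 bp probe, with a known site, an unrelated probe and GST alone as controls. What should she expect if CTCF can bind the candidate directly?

Bacterial protein invites doubts about activity, but the known site will expose a dead preparation. The plan also resembles those in which a recombinant binding domain replaces its parent. Such domains can underperform because the discarded regions supplied contacts or supported folding, and fly CTCF's fingers alone do overlook real sites.

That failure requires something to have been discarded. Her insert spans the whole coding sequence and her fractions are intact, so the fingers keep all their flanking residues.

She should expect a slower band that strengthens as protein rises, with no shift in either negative control. She can proceed as planned, starting near 0.2 µg, and score the candidate as negative if it stays unshifted across a titration that shifts the known site.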